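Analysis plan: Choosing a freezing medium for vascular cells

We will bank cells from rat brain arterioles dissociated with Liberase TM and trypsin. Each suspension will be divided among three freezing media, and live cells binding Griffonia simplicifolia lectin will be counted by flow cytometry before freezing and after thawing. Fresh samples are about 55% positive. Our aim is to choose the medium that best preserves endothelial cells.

We will add anti-CD31 and define endothelium by that stain. In these rat digests the lectin labels smooth muscle and spares endothelium, unlike its familiar use in mouse brain, so lectin counts would probably rank media by muscle survival.

Endothelial recovery will equal 100 × live CD31-positive cells recovered / live CD31-positive cells frozen. Lectin-positive cells will be reported separately as presumptive smooth muscle.

Because laboratories differ on this pattern, we will check fresh and thawed aliquots for double staining and drop the lectin-only assignment if it is substantial.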